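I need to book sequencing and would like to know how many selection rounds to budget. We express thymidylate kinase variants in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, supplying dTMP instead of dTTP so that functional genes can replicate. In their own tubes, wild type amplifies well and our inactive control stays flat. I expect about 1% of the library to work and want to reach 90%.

Those controls could make you budget too few rounds. Charged nucleotides can still escape producers and support inactive neighbors, even with one gene per liposome.

Start with 30 mol% cholesterol, scaling the other lipids proportionally. Prepare active and inactive liposomes separately, then incubate them alone and mixed 1:1 after the last thaw, with DNase outside. Extra inactive amplification in the mixture reveals cross-feeding. Compare cholesterol-free membranes too, since protection is partial and unproven for your enzyme.

Calculate R as active divided by inactive amplification in the mixture. Budget roughly ln(891)/ln(R) rounds to move from 1:99 to 9:1.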